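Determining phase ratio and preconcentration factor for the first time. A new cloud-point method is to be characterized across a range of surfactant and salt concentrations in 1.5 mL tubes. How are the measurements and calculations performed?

Measure the phase volumes and the analyte concentration in the surfactant-rich phase. The phase ratio is rich-phase volume divided by total aqueous volume, and the preconcentration factor is rich-phase concentration divided by initial sample concentration. Definitions vary, so state yours.

Prepare 1 mL spiked mixtures in triplicate, with a blank for each condition, keeping incubation temperature, time and centrifugation fixed. Mark the boundary immediately, since cooling redissolves the phase. Tube graduations are too coarse, so weigh water into an identical tube to the same height, taking 1 mg as 1 µL. Get the other volume by difference. For tiny or floating phases, use preweighed tubes, withdraw the aqueous layer with a fine needle, and divide the remaining mass by its density, measured on a scaled-up batch.

Count the layers at each condition. In plasma with Triton X-114, 20 to 30% ammonium acetate can leave the rich phase between two aqueous layers, though other systems may differ. If you see three, decant the top and withdraw the bottom by microsyringe before weighing or diluting, or you will overstate the phase ratio and understate preconcentration.

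Dilute the whole rich phase to a known volume with methanol and assay against surfactant-matched standards. Assay the aqueous liquid too, to check mass balance.

For example, suppose 1,000 µL at 100 ng/mL gives 50 µL of rich phase containing 90 ng. The phase ratio is 50/950, or 0.053, recovery is 90%, and the factor is 1,800/100, or 18. Diluting to 200 µL leaves an effective factor of 4.5, so report both.

Plot recovery alongside the factor, since the smallest phase may concentrate well while leaving much of the analyte behind.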